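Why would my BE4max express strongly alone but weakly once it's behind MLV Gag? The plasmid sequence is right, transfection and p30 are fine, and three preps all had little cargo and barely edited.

The likeliest cause is Gag's coding sequence, assuming it has its native viral codons. Gag and BE4max are translated as one protein, so Gag can limit supply however well the editor expresses alone. The plasmid still sequences perfectly, and helper Gag-Pol supplies normal p30 whether or not the fusion is made.

I'd work through the possibilities in this order.

1. Human codon-optimize the fusion's Gag, keeping its amino acids and the BE4max sequence unchanged. Native gag RNA may be poorly exported or translated, though the mechanism is uncertain and editing gains vary by site. A WPRE can also help. Make sure the fused and unfused versions share a promoter and UTRs before comparing them.

2. Splice donors in gag may join acceptor-like sites in BE4max. Check by RT-PCR on DNase-treated producer RNA, using a forward primer in the 5′ UTR and reverse primers across the editor and 3′ UTR. Include plasmid and no-RT controls, and sequence short bands, remembering that PCR exaggerates their abundance. If you find junctions, synonymously remove the donors and mapped acceptors. Mutating only one donor can activate another nearby.

3. The protein may be cleaved or degraded. Blot for Cas9 with and without Gag-Pol, and after four to six hours of 10 µM MG132. Free full-size editor with helper is normal, but smaller fragments suggest unwanted cleavage at a site you'd need to map and remove. Rescue by MG132 suggests instability, so try a different junction.

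The fusion is roughly 270 kDa, so use a 3 to 8% Tris-acetate gel and a long wet transfer. Poor transfer could exaggerate the drop, although it wouldn't explain the weak editing.

For the next prep, I'd use recoded Gag, three nuclear export signals and a protease site ahead of BE4max, leaving the helper unchanged. Start at one part fusion plasmid to three parts Gag-Pol, and compare old and new constructs by Cas9 per p30 and editing at matched doses with a proven guide. If cargo rises without more editing, examine guide loading, cargo release, uracil repair and deaminase activity. If expression stays poor, recruit your well-expressed free editor to Gag through coiled coils or FKBP/FRB.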